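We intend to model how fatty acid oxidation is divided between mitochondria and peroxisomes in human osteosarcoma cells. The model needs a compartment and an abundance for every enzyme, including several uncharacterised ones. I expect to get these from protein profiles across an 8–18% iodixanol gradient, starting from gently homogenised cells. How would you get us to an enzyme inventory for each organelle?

Your model depends on two organelles that run close on that gradient. It distinguishes them and resolves more overall, but finely stepped differential centrifugation separates this pair better in gently lysed osteosarcoma cells. Labs' findings differ, and pelleting followed by denser iodixanol works well for mouse liver, so test first.

Clear at 200 × g, collect nine progressively harder pellets up to 120,000 × g, and retain the supernatant. Blot everything for both organelles, endoplasmic reticulum, lysosomes and endosomes. Build separate inventories if your two profiles are reproducibly distinct from all the others. Failing that, pilot the liver approach or merge the overlapping compartments.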